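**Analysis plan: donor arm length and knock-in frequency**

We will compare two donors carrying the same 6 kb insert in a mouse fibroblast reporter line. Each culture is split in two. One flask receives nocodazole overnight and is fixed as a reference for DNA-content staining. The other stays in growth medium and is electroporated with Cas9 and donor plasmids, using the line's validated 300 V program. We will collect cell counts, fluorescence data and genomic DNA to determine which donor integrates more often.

Pulse settings need revisiting when fibroblasts spend the night in nocodazole before electroporation. Such cells can mostly die at a voltage they normally tolerate, which would justify starting near 250 V. Here, the arrested flask is fixed and never pulsed. Every cell entering a cuvette is untreated, like those on which the program was validated, so we will keep 300 V.

1. We will divide each untreated culture between the two donors, matching cell number, buffer volume and DNA preparation. The comparison will be repeated with independent cultures on separate days.
2. Each cuvette will hold about two million cells in 250 µl Opti-MEM with 20 µg plasmid and will receive the validated program.
3. We will calculate next-day survival as live pulsed cells divided by live cells in an equally seeded, unpulsed control from the same flask. Reports on pulse tolerance vary between labs, so this routine count will confirm that the setting still suits our cells.
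4. Both groups will undergo identical puromycin selection to enrich transfected cells. Resistance will not count as knock-in, because it can persist without on-target insertion.
5. After about ten days, we will calculate apparent knock-in as reporter-negative live cells divided by all live cells analyzed. A Cas9 sample without donor will show how much fluorescence is lost through cutting alone.
6. We will isolate clones from each group and confirm integration by PCR and sequencing across both junctions, since large deletions can also remove fluorescence.
7. We will report the difference between donors within each culture, its mean and confidence interval, and the fraction of clones confirmed. The independent culture will be the unit of replication.

The fixed reference will serve only to locate the G2/M peak in the DNA-content profiles.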